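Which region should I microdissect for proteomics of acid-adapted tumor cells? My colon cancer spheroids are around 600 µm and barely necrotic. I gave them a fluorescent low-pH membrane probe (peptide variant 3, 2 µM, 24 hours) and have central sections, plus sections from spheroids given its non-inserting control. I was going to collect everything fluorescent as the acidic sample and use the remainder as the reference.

That would contaminate your acidic sample with surface cells. Your pH-low insertion peptide (pHLIP) should give a moderate rim from adsorption, a trough around 50-100 µm deep, and a much brighter core. Don't dismiss the core as unreachable, since inserted peptide apparently stays and accumulates throughout the day. Plot both peptides against depth after background subtraction, then cut inside the trough, where only pHLIP rises. Take the dim band as your reference and exclude the rim. Check those boundaries yourself, as the pattern is known from only one colorectal line.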